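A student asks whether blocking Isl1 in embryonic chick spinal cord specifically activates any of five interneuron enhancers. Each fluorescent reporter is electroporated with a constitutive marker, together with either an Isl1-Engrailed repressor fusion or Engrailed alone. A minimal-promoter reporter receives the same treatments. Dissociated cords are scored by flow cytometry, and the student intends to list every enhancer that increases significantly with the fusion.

**What is missing from the reporter panel?**

Every enhancer in it is a candidate, so none shows how an active but irrelevant enhancer responds. A dominant-negative fusion can raise unrelated reporters roughly two- to fourfold over its repressor domain. The minimal promoter may stay nearly silent throughout and miss this. That estimate comes from one fusion in retina, so spinal cord needs its own measurement.

**What should the student add and calculate?**

Add at least one enhancer from a spinal cell type that Isl1 does not control, using the same backbone and checking for countable signal. Test everything under both effectors, with about four embryos per condition in two independent experiments. For each reporter, divide the mean percentage of marked cells that are positive with the fusion by the mean with Engrailed. Then divide each candidate's fold change by the reference's to obtain S.

**If a candidate and the reference both tripled, would a tiny p-value justify listing it?**

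No. S would be 1, which is indistinguishable from background, although a modest real response could be hidden. Listing requires a significant rise and S clearly above 1 in both experiments.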